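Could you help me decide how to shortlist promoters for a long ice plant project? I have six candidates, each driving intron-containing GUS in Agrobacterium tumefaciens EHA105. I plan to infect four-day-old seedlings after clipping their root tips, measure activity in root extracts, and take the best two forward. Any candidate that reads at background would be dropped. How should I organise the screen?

Settle the tissue before ranking anything, or you could discard working promoters. With EHA105 carrying pBISN1, clipping the root tip makes more ice plant seedlings of this age stain, but the staining is mainly in cotyledons and roots show none. That pattern isn't established for other promoters. For each construct, split one infected batch into cotyledons, hypocotyls and roots, and assay equal amounts for activity from your intron-containing GUS. Treat cotyledons as the first candidate, drop nothing for blank roots, and build the shortlist on tissue where you detect expression.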